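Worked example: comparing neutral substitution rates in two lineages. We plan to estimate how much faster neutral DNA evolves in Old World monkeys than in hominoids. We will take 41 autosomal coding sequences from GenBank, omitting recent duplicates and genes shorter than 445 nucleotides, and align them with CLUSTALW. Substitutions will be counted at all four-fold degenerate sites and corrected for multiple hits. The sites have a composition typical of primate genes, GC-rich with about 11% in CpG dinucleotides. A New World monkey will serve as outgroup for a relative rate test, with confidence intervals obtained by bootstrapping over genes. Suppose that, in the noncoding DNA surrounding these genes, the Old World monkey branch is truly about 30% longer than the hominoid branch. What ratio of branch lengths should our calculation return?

My first thought is that both kinds of site are roughly neutral, so the ratio should carry over. That only works, though, if they share the same mixture of mutations, or if all mutation types speed up equally in monkeys.

CpGs break that assumption. Their transitions arise mainly from deamination of methylated cytosine, which accumulates more nearly with elapsed time. Other substitutions depend more on generation time and show the hominoid slowdown more strongly. CpG enrichment therefore adds a similar length to both branches, pulling their ratio towards one.

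How strongly? With CpGs mutating roughly ten times faster, 11% of sites would supply about 55% of substitutions. Allowing for some unmethylated CpGs, I would estimate 40% to 55%. In ordinary noncoding DNA, perhaps 1% to 2% of sites are in CpGs, supplying around 15%. If the CpG ratio is near 1.0, an overall noncoding ratio of 1.30 implies about 1.35 at other sites. Mixing 1.35 and 1.0 about equally gives roughly 1.18.

A standard multiple-hit correction won't undo this mixture, and bootstrapping genes won't reveal a bias they share, although the interval from 41 genes may be wide enough to include 1.30.

I therefore expect about 1.15 to 1.2, understating the 30% noncoding difference. I would analyse CpG-prone sites separately, excluding those preceded by C or followed by G from the main estimate. That should restore a ratio near 1.3 or slightly above, best compared with noncoding DNA filtered the same way.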